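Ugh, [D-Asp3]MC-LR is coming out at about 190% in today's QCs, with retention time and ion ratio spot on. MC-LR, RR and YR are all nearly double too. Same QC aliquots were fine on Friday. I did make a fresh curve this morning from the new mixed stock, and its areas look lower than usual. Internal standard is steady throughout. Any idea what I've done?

Your new mixed stock, or its first dilution, is probably about half strength. A weak curve inflates every congener equally, and the steady internal standard argues against an instrument problem.

To confirm, reprocess today's QCs against Friday's curve, which should bring them back near 100%. Then inject fresh, matching dilutions of the old and new stocks. If they agree, this morning's dilution was the culprit, so just remake the curve.

If the new one gives half the area, check for a missed factor of two, such as the wrong pipette volume or an ampoule concentration that differs from the last lot. Remake it in glass with at least 50% methanol, since microcystins stick to plastic from water.

Hold today's results until you've rerun them with a good curve.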